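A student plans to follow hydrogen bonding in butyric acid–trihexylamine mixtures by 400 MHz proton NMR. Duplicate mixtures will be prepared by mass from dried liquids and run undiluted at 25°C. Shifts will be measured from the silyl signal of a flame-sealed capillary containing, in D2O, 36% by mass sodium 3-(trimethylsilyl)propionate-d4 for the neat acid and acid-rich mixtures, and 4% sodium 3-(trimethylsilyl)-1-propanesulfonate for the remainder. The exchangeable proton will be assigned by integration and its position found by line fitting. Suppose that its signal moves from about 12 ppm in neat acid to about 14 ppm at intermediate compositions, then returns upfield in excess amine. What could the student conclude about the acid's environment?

The student could conclude that the acidic proton is, on average, more strongly hydrogen bonded at intermediate compositions than in the neat acid. This is consistent with acid–amine complexes involving proton sharing or partial proton transfer.

Neat butyric acid is already extensively hydrogen bonded, largely as cyclic dimers, which explains its shift near 12 ppm. Adding amine allows some acid to form butyrate and trihexylammonium. Butyrate is a strong hydrogen bond acceptor and can bind the remaining acid through short O–H···O bonds, which strongly deshield the proton. Strong bonds between oxygen and nitrogen can also contribute. In excess amine, fewer acid molecules are available to stabilize each carboxylate, so the acid-rich clusters give way to smaller, less ionic acid–amine complexes, and the average shift returns upfield.

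The change of reference capillary partway through the series could introduce a step, but it would have to approach 2 ppm to explain this trend. The two silyl standards normally agree within a few hundredths of a ppm, and even the large concentration difference should produce an offset of only tenths at most. Both are sealed away from the sample, so neither responds to its acidity. Differences in bulk magnetic susceptibility across the mixtures are also likely to contribute only a few tenths of a ppm. These effects limit the precision of individual shifts, but they cannot account for the rise and fall.

Because exchange is fast, the signal is a population-weighted average over acid, ammonium and shared-proton sites. It does not by itself give a percentage ionization or a unique complex stoichiometry. It does show that the acid's environment changes with composition, with the strongest average hydrogen bonding indicated near the 14 ppm maximum.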